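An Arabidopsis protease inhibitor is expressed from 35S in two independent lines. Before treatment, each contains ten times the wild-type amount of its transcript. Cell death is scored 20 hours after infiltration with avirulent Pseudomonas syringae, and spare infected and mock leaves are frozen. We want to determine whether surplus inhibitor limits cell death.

Total transcript is native N plus transgenic T, so, with equal N across genotypes, overexpression is 1 + T/N. Infection can raise N until the advantage vanishes. Meanwhile, T may shrink, stay put or grow. Labs' results conflict for unknown reasons, so each construct needs checking.

Because both terms can move, the starting ratio cannot predict the final one. Therefore, assay total transcript and protein in the 20-hour leaves against infection-stable references. Infected transgenic over mock transgenic gives retention. Infected transgenic over infected wild type establishes whether any surplus existed when death was scored.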